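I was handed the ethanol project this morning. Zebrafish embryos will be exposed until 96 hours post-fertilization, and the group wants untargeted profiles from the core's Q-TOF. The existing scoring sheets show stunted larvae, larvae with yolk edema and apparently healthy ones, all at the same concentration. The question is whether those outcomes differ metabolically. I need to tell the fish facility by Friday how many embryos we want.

I should budget for one scored larva in each sample. My instinct is to order hundreds and fill the tubes, but a lone larva can match ten for filtered features on a sensitive Q-TOF. Saturation or ion suppression might explain that, though neither is established. More importantly, mixing stunted, swollen and healthy fish would erase the very comparison I was asked to make.

Not every lab finds equal coverage, so I will request extra embryos to try one, two and ten per tube. Matching counts will not guarantee the same metabolites or precision, so I will inspect those too. Only a clear loss would justify pooling.

For the main run, three concentrations and a same-clutch control at 16 wells each come to 64 embryos, plus spare controls for a pooled technical reference. I will photograph and freeze survivors under their well numbers, and choose 8–12 per condition across the phenotypes. Each gets freeze-dried and milled in 500 µL of 80% isopropanol. Every point on my principal component plot will then have its own photograph.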